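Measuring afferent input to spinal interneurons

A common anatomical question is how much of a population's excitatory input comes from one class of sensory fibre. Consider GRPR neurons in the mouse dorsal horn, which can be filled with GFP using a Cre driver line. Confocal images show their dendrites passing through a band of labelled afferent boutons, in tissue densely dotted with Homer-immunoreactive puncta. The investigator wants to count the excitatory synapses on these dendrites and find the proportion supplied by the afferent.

These synapses should be counted with virally expressed PSD95-tagRFP. Many stain so weakly for Homer that immunostaining underestimates the total, and input fractions may shift either way if the missed synapses favour certain sources. The cause is unknown. Neighbouring synapses stain well and Homer1 mRNA is not reduced, so neither observation validates the marker.

1. Co-inject AAV9-hSyn-flex-PSD95-tagRFP (about 5 × 10⁹ genome copies) and AAV8-CAG-flex-GFP (2.6 × 10⁸) in 300 nl. Deliver this into lumbar cord, 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. For CreERT2 lines, give tamoxifen four to five days after surgery. Perfuse with 4% formaldehyde at roughly 18 days.
3. Immunostain 60 µm sections for GFP and the afferent marker, leaving red for tagRFP. Add Homer to some sections.
4. Image at 0.3–0.5 µm steps with a 63×/1.4 objective, preferably using Airyscan.
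5. Hide the afferent channel and mark tagRFP puncta in spines and shafts, using only dendrites that express both constructs. Most spines should contain one.
6. Where dendrites overlap, take one punctum per 3 µm grid square by a fixed rule, collecting at least 100 per region across several regions and sections per mouse. Totals per cell instead require sparse labelling and reconstruction.
7. Reveal the afferent channel and divide apposed puncta by sampled puncta. Report a within-band sample as band-specific, or multiply its fraction by the share of all the cells' puncta in that band.

The tag is not proven to reveal every synapse, and overexpression can change synapse size and number. Confirm that puncta face glutamatergic boutons, and compare spine density with fill-only controls. The proportion of tagged puncta lacking Homer estimates what immunostaining would have missed.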